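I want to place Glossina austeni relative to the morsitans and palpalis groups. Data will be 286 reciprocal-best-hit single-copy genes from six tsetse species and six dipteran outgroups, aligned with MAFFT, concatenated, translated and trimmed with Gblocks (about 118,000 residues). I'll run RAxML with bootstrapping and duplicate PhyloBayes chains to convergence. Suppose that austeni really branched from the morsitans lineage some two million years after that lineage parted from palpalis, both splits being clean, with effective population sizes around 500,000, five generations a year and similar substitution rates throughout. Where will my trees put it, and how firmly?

Concatenation fits one tree to all genes, which can mislead when short internal branches leave many genes with conflicting histories. Here the branch lasts ten million generations. Dividing by twice the effective population size gives ten coalescent units, so the expected discordant fraction is (2/3)e^−10, about three in 100,000. Probably none of my 286 genes will be affected, and clean splits exclude introgression. Similar rates make long-branch attraction unlikely, while two million years across 118,000 residues should supply very roughly a hundred or more supporting substitutions. Both methods should place austeni as sister to the morsitans group, excluding palpalis, with bootstrap support at or near 100% and posterior probability near 1.0.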